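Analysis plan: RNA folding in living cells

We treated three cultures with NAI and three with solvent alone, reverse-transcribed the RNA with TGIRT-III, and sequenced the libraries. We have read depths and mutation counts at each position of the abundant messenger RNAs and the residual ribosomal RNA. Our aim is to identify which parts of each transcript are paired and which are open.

The natural first move is to put all nucleotides on one reactivity scale and call the low values paired. We will postpone that, because with NAI and TGIRT-III adenine can gain fewer mutations than any other base, despite responding strongly in other SHAPE protocols. A shared scale could make open, A-rich stretches look folded. The evidence comes from one protocol, so we will measure the gap ourselves.

At positions with at least 1,000 reads in both libraries, we will subtract the control mutation rate from the treated rate. For each replicate, we will divide the mean increase at A by the mean at C, G and U. We will repeat this at exposed, unpaired ribosomal positions, where a ratio well below one would implicate the assay.

If adenine is weak but still separates paired from unpaired sites, we will try normalizing each base separately. If it does not separate them, we will omit its folding constraints. These precautions are unvalidated, so either must improve agreement with the known ribosomal structure. We will report 50-nucleotide windows with and without adenines.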